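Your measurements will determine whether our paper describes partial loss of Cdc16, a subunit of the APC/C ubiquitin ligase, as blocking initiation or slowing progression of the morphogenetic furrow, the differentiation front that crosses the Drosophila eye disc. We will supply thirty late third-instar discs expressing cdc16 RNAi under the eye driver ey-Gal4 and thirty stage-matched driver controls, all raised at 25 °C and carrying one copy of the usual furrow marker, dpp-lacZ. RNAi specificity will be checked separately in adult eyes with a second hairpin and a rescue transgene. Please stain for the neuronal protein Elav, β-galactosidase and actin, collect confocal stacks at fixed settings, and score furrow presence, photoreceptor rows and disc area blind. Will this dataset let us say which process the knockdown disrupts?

Each stack will show us how many photoreceptor rows existed when the disc was fixed. That number is roughly the furrow's speed multiplied by the time since it started. At about one row every two hours, ten rows could mean twenty hours at normal speed or forty at half speed. A disc with no Elav would favour failed initiation, although it could still be about to start. One age therefore leaves real ambiguity.

Cdc16 loss can also impair division and shrink the disc, but area is being recorded, so we can qualify the description accordingly. Faint β-galactosidase might hide a furrow, yet actin and Elav provide independent evidence, so that should not mislead us.

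We then have to attribute the defect to the knockdown alone, although every disc also carries dpp-lacZ. That name covers both a separate reporter transgene and an enhancer trap inserted in dpp itself, which can reduce the gene's function. Dpp is needed to start the furrow and also helps it advance. One weakened copy could be harmless in controls, yet push a small, compromised knockdown disc below the threshold for initiation. Slowed progression would then look like a block. Having the marker in both groups does not cancel an effect that appears only in combination with the RNAi, and adult specificity tests would not reveal how the furrow had changed. We do not know which insertion this is, so the risk is plausible rather than established, but it could reverse the paper's wording.

As it stands, we can be fairly sure the dataset will reveal any substantial furrow defect, but we should not rely on it to name the process. We should add knockdown and control discs without dpp-lacZ, scored by Elav and actin, and collect these at three timed ages across the third instar. Absent or late onset would indicate an initiation defect, while slower addition of rows would indicate impaired progression, and we may find both.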